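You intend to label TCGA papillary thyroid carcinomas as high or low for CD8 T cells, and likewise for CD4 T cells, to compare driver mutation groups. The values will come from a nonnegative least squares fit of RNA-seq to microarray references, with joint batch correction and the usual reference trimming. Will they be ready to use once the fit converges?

Convergence is not enough. In thyroid carcinoma this fit yields CD4 estimates that fall as CD8 estimates rise, a pattern best handled as an artifact. The probable source is a handful of genes so abundant in tumors that they dominate the squared error and transfer signal between the similar references. Trimming based on references cannot catch tumor-only extremes.

To diagnose it, measure Pearson's r between the subsets across tumors. A result of -0.3 or lower calls for action.

To address it, note which remaining signature gene is highest in each tumor. Remove every noted gene from both the full tumor matrix and the reference matrix, then refit. Do this again until r is greater than -0.3, and record the genes with the starting and ending correlations.

The ending value is imposed by the procedure and cannot validate it, nor is an accuracy gain established. Because your labels depend on separating the subsets, confirm that distinguishing markers remain and compare with staining. Should markers run out, staining disagree or anticorrelation persist, try one combined T-cell reference next.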